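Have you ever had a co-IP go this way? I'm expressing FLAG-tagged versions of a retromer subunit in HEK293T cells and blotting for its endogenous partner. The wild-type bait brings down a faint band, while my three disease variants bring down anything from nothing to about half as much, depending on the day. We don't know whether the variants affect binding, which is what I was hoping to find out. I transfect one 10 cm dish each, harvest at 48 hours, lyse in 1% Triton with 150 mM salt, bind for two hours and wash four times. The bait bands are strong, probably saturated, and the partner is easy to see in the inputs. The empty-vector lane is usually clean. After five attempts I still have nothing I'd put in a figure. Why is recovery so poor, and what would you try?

I haven't done bench work, but my bet is excess bait. Endogenous partner is limited and mostly already assembled, so free bait crowds your beads.

1. Transfect a fifth to a tenth as much DNA, topped up with empty vector.
2. If washing is stripping the partner, use 0.5% NP-40, bind for an hour and do three quick, cold washes. Peripheral partners may need 0.5 to 1 mM DSP before lysis.
3. Saturated bands could hide unequal variant expression, so quantify partner over bait on unsaturated blots across three experiments.

Pilot DNA amounts and both buffers with wild type alone, keeping the flow-through. Plenty of unbound bait means the beads are overloaded. If recovery stays poor, coexpress the other core subunits, or express bait stably in knockout cells.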